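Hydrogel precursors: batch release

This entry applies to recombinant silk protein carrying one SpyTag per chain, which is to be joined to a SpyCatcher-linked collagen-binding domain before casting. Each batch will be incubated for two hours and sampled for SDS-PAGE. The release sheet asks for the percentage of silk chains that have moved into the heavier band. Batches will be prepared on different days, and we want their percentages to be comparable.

Most people would boil each sample and save them all for one gel. However, prolonged storage after boiling inflates apparent coupling with original SpyCatcher and SpyTag norovirus-like particles, a finding from bench work rather than publications. Silk is untested, so allow for the same possibility.

1. Prepare the gel first, then boil and load at once. Conjugate formed in storage would run exactly like conjugate formed in the batch.
2. Divide the conjugate signal by the conjugate plus uncoupled silk signal. This gives the coupled fraction.
3. Before adopting any storage, boil the partners separately in SDS buffer and mix them at normal gel concentrations. Any conjugate in this control must arise after boiling.
4. Split the control and a boiled reaction, running half now and half after the longest intended storage at the usual temperature. Storage passes only if the control stays free of conjugate and the reaction aliquots agree.

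For routine release, give each batch its own gel on the day and enter that freshly measured percentage.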